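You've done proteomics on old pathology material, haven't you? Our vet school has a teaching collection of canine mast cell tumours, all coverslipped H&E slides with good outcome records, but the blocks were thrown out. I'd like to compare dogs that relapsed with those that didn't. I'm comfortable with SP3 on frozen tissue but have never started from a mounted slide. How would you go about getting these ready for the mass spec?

I haven't done bench work myself, but archived H&E slides are workable material, and your SP3 experience will transfer. The main changes are removing the coverslip, reversing the formalin crosslinks, and cleaning up before you reduce and alkylate. Scan everything first, get permission to destroy the slides, and have a pathologist mark the tumour.

Soak slides individually in xylene in a fume hood until the coverslips slide off, which can take several days. Don't prise them. Follow with two fresh 10 minute xylene washes to clear the mountant, then 100%, 95% and 70% ethanol and water for 3 minutes each. Separate destaining is usually unnecessary because the washes and SP3 remove much of the dye.

Scrape the marked area into a low-bind tube while slightly damp, since dry flakes jump with static. Aim for 50 to 100 mm², expecting a few micrograms or more. Add 50 µL of 2% SDS in 300 mM Tris, pH 8, heat at 95 °C for 90 minutes, and sonicate.

Go straight to the beads, because reducing and alkylating in H&E lysate can cost most of your peptide yield, probably owing to eosin. Bind to 100 µg of beads in 70% acetonitrile, wash three times with 80% ethanol and resuspend in 80 µL of 50 mM ammonium bicarbonate. Now reduce with 10 mM DTT for 45 minutes at 50 °C, cool, and alkylate with 20 mM iodoacetamide for 45 minutes in the dark. Digest overnight with 0.2 µg trypsin/Lys-C.

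Quantify the peptides, since dye can distort lysate assays, and inject equal amounts, around 200 to 300 ng, by DIA. Search against the dog proteome. Try a semi-specific search on the first few runs, as mast cells are rich in proteases.

Pilot this on six expendable slides spanning the collection's age range. If yields are poor, pool slides from the same tumour or ask your core for a low-input method. S-Trap micro columns are a good alternative if the beads handle badly.

For the comparison, match groups on grade, margins, treatment and slide age where possible, and randomise prep and run order. Have the pathologist score tumour content and eosinophils on the scans too, since either could masquerade as a relapse signature.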